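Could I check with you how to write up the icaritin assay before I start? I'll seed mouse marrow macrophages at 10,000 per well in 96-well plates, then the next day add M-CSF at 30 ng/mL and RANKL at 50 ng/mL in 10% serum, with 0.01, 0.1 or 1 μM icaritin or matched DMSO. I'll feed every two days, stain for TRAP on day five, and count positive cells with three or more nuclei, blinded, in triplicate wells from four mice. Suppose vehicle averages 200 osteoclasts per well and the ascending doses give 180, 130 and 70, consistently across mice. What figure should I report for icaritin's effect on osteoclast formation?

Let's put the counts against vehicle: 180, 130 and 70 out of 200 are reductions of 10%, 35% and 65%. Now we can ask whether anything else in the wells could produce that gradient.

Could icaritin simply kill precursors or slow their growth? Fusion depends on density, so substantial cell loss would matter. But icaritin's general cytotoxicity usually appears at several to tens of micromolar, whereas we already see inhibition at 0.1 μM, in serum that lowers its free concentration. Toxicity is therefore an unlikely main explanation. A parallel count of total nuclei would support a claim of selective action on differentiation, but the reduction in osteoclasts formed stands either way.

What about the background ingredients? DMSO can affect osteoclast formation, but it is matched. Serum steroids and any phenol red have oestrogenic activity that might shift the potency of an oestrogen-like flavonoid, while albumin and plastic can bind some of the compound. These conditions are shared across wells, and feeding with fresh drug limits depletion. They make our concentrations nominal and specific to this medium, but would not create the dose response.

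We can report that icaritin reduced formation of TRAP-positive multinucleated cells dose-dependently, by 65% at 1 μM, with reductions of 10% and 35% at 0.01 and 0.1 μM. We should average the triplicates, normalise to each mouse's vehicle and give the uncertainty across four mice. Log interpolation puts 50% inhibition at roughly 0.3 μM, which we should label approximate because three doses do not define a full curve.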